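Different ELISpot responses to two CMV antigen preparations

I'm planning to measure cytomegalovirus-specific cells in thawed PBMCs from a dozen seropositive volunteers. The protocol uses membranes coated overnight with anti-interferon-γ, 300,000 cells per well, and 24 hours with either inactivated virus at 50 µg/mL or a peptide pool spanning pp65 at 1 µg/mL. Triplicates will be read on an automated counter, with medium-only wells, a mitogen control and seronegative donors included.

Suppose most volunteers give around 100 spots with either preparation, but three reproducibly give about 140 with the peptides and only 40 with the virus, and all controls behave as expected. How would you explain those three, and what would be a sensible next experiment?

Let's draw the route each antigen takes to a T cell. Pool peptides need little processing and can load onto both class I and class II HLA, so they reveal CD8 and CD4 cells. Inactivated virus must be taken up and processed, and it mainly reaches class II, with inefficient cross-presentation to CD8 cells. It also contains proteins besides pp65. We are therefore sampling overlapping populations, and the similar totals in most volunteers needn't represent the same cells.

Could counting create the gap? We would need to lose about 70% of the virus spots to turn 140 into 40. At these numbers, spots in a standard well are usually well separated, and merging would mostly reduce the higher count, narrowing the gap. Both conditions also contain 300,000 cells, a density that normally gives good cell contact, so neither crowding nor density is a convincing explanation.

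We should also ask whether thawing really cancels because both wells come from one vial. It may not, since whole virus depends more on healthy antigen-presenting cells, and a mitogen control says little about processing. Poor monocyte recovery could lower the virus response selectively. However, it would have to be substantial and recur in the same three people, and it wouldn't explain their above-average peptide counts. We can keep it as a secondary possibility and check it cheaply.

Our likeliest reading is that these three have a strong pp65-specific CD8 response, perhaps reflecting their HLA types, with a smaller CD4 response to the virus. Next we would repeat both stimulations with CD8-depleted, CD4-depleted and mock-depleted cells from them and a few typical donors, accounting for the changed cell composition and checking monocyte recovery. We expect CD8 depletion to remove most peptide spots while sparing the virus response, and CD4 depletion to remove most virus spots. If the peptide responders prove to be CD4 cells instead, we would test processing by adding fresh autologous monocytes.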